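Tight replicates can persuade a hasty reader that a low egg allergen result is accurate. Yet in baked food, an antibody assay can miss a larger share at trace levels than at high levels, for reasons unknown. A correction taken from a concentrated reference then understates the content every time. In general, a recovery factor belongs to the kind of sample that supplied it.

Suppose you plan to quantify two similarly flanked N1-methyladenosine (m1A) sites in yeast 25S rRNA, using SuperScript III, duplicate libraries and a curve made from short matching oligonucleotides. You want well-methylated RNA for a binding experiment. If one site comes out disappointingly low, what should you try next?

This estimate also rests on a reference unlike the sample, so it will run low if the reference is easier to detect.

| Allergen assay | RNA assay |
|---|---|
| Concentrated reference | Short template that readily stops copying |
| Trace sample | Native rRNA site |
| Undetected allergen | m1A copied as ordinary A |
| Food wrongly cleared | Good RNA wrongly discarded |

The match is imperfect. Allergen recovery varies with concentration, so more reference levels help. Detection of m1A varies with site, probably through structure, so more oligonucleotide mixtures won't resolve it.

Matching flanks don't ensure equal detection, and a weak signal doesn't establish poor methylation. Before growing new cultures, isolate each site's fragment from the same preparation for nucleoside LC-MS with an isotope-labelled standard. Calculate occupancy as m1A/A times adenosines per fragment. Divide the sequencing signal by occupancy to obtain a detection probability, and reuse it only for that site and protocol.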